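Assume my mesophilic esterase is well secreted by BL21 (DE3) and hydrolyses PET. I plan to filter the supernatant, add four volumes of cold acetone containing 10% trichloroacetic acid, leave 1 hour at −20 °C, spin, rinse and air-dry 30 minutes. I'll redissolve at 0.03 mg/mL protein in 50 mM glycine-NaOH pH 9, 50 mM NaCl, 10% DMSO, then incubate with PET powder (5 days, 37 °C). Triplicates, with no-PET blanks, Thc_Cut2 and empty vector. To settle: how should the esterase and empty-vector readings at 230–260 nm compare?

The readings at 230–260 nm detect soluble aromatic products of PET hydrolysis, mainly terephthalate and its hydroxyethyl esters, which absorb most strongly near 240 nm. These accumulate only if the enzyme is still folded when it meets the plastic.

That makes the precipitation step decisive. Cold acetone alone often preserves activity, but this mixture will contain about 8% trichloroacetic acid, roughly 0.5 M. Strong acid in organic solvent unfolds and aggregates proteins, which is why it is used to prepare samples for denaturing gels. The cold offers little protection, and drying makes the pellet harder to dissolve. For the assay to work, a useful fraction of the esterase would have to dissolve and refold correctly in the glycine buffer. Some small, robust hydrolases can do this, but it is a poor bet for a mesophilic enzyme. Adjusting to 0.03 mg/mL will not compensate, because a protein assay also counts inactive protein.

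The esterase and empty-vector readings will therefore most likely be about the same, with both near zero after subtracting their no-PET blanks, apart from a little material released from the powder at pH 9. Partial refolding might give a small excess, but it would understate the true activity. A flat result would be a false negative. Thc_Cut2 would not rule this out, since it would give a signal if added untreated, and might fail or recover differently if precipitated.

Instead, concentrate the filtered supernatant and exchange it into assay buffer using a 10 kDa ultrafiltration unit, or use ammonium sulfate followed by desalting. Treat the controls identically, and check activity on p-nitrophenyl butyrate before and after concentration. With active enzyme, the esterase samples should rise above the empty vector at around 240–260 nm.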